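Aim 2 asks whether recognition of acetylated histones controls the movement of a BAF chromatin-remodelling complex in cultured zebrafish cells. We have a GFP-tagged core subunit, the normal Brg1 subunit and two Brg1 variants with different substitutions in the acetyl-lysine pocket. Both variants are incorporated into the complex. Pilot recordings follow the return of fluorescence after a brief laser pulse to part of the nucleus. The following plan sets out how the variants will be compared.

The usual approach is to confirm assembly and attribute any faster recovery to the mutated pocket. Its flaw is that an intact complex may have lost a separate contact with a slow nuclear partner, which also speeds recovery. We will therefore qualify each variant before interpreting its movement.

1. Partner retention will be the principal criterion. We will affinity-purify complexes through the tagged core subunit and blot for Brg1, other subunits and endogenous partners, with RNA polymerase II and associated transcription factors as candidates. Partner signal per recovered complex will be compared with wild type across replicates. A variant with reduced association will be classed as confounded.
2. Loss of activity will be established in our own constructs through direct binding to acetylated peptides and a pocket-dependent functional assay. Without this evidence, normal mobility could simply mean that the pocket still works.
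3. The tag will stay on the same core subunit throughout. We will compare wild type, qualified variants and a fast reference, preferably a defined subassembly.
4. We will initially bleach about 1.4 µm² and acquire at 0.4-second intervals for roughly 30 seconds, aiming for 30 cells across three transfections. These settings are borrowed from another system, so we will extend recording if recovery has not levelled off.
5. Each trace will be expressed as (spot − background)/(reference − background) and scaled to its prebleach mean. Apparent diffusion will be estimated as 0.22w²/t½, where w is the radius of a uniform circular spot and t½ is the half-recovery time. Per-cell plots will flag fast cells that may contain incomplete complexes.

Normal movement of a qualified variant will indicate that acetyl recognition is probably not a major determinant, although effects on a small active pool could be missed. Acceleration of both variants will support a role. If only one accelerates, we will suspect an additional defect in it. Any inhibitor experiments will be treated as supporting evidence and will include free GFP and subassembly controls.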